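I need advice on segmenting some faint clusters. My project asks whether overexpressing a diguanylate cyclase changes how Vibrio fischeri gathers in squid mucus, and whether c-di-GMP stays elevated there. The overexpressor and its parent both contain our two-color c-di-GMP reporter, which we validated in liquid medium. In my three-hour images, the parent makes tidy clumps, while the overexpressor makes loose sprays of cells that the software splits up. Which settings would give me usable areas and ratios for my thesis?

Leave the settings for now, because those cells may really be scattered, and the reporter could be responsible. Its expression climbs with c-di-GMP, so the same construct can disturb your overexpressor while sparing the parent. No threshold can undo a change in behavior, and validation in medium would not necessarily reveal it. Support for this effect is narrow, so test it directly.

First, rebuild both strains with constitutive GFP in place of the reporter. Run these beside the reporter versions in different squid, keeping dose and imaging time equal. Make the GFP groups the largest, since they will supply all your sizes and counts, including animals with none.

Next, check whether each strain's clusters have similar area, abundance and compactness under both labels. If the overexpressor is compact with GFP, use constitutive mCherry as a tiebreaker.

Finally, divide background-subtracted responsive signal by background-subtracted constitutive signal only for strains that agree. Otherwise, write that c-di-GMP could not be reliably determined in the animal. Scattering alone does not prove it is high. To test whether the GFP phenotype depends on elevated c-di-GMP, look for rescue by a heterologous phosphodiesterase against an empty vector.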